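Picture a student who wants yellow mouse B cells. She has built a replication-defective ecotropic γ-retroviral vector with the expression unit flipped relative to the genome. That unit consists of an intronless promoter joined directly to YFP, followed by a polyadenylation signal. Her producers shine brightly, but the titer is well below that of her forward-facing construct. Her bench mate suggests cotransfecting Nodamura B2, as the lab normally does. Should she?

Yes, she should. You may remember that B2 can hurt when an intron carrying an antisense polyadenylation signal has already stopped double-stranded RNA from forming. But her promoter runs straight into YFP. She is making a full opposing transcript that can pair with the genome, so B2 has real work to do. She adds it and expects a partial recovery. To confirm, she prepares three pairs, B2 against empty plasmid, picks wells under 20% yellow, and multiplies the yellow fraction by cells seeded, dividing by milliliters used.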